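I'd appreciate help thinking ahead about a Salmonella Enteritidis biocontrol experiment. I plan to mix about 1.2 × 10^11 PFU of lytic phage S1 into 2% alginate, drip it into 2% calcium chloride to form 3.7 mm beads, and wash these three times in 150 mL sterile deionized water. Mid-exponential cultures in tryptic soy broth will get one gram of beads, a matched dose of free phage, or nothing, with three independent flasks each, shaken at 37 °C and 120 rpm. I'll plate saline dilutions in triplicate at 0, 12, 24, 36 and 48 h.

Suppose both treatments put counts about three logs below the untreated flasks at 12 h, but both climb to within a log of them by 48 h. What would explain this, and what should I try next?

Let's follow a Salmonella cell into the flask. It is growing quickly in warm, rich broth, with its receptors exposed, and phage arrive either at once or by leaking from beads. If susceptible, it soon bursts and infects its neighbours. But a mid-exponential culture holds roughly 10^8 cells per mL, so we almost certainly start with rare receptor mutants. They inherit largely unused broth and have ample time to fill it.

Could the beads themselves be doing the suppressing? Our cell meets washed calcium alginate, which is essentially non-bactericidal, and a little calcium. Neither plausibly costs it three logs, and free phage gives the same drop without any carrier. Could the gel instead trap the phage? Washing and slow release may reduce the early dose, but escaped phage amplify, and the 12 h result shows that enough got out. Trapping also cannot explain the rebound with free phage.

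Now we pipette our cell into saline, with phage travelling alongside. A susceptible cell could be infected during the wait or on the plate, exaggerating the drop. However, after 12 hours amid abundant phage, most survivors will already be resistant or poorly adsorbing, so this should be modest. Prompt dilution limits it, and it would not create the rebound.

Our likeliest explanation is real killing followed by outgrowth of phage-resistant Salmonella, which encapsulation does nothing to prevent. Next we should purify 48 h colonies from both treatments, restreak them free of phage, and compare S1 plating efficiency on them and on the parent, while titring the flask supernatants. We expect resistant isolates amid plentiful active phage; sensitive isolates would point to transient protection instead. Then we should try a cocktail including phages that lyse those isolates through different receptors, sampling before 12 h too, since we have probably missed the lowest counts.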